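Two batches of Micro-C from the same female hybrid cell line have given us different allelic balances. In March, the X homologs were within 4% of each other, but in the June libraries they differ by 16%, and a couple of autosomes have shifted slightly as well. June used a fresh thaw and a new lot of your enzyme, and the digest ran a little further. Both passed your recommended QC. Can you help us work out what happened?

My best bet is that the June thaw grew out a somewhat different cell population, with the further digestion a close second. Female hybrid lines can lose an X or accumulate trisomies, and the autosomal shifts favour that explanation because autosomal homologs usually digest alike. Losing one X in roughly 12 to 20% of cells would be enough, and library QC wouldn't catch it.

Digestion is plausible if the line has skewed X inactivation. The active and inactive X differ in MNase accessibility, so a longer digest can change their recovery without any change in copy number. That would be much less likely with two active Xs, as in undifferentiated mouse ES cells.

First, rerun both batches through the same pipeline, matching read length, depth and SNP filters, since shorter fragments can alter allele assignment. Then plot the allelic ratio in 1 Mb bins. A flat shift across whole chromosomes, or a sharp step, suggests copy number, while one that tracks compartments or gene density suggests digestion. The X alone can be ambiguous, so look closely at those autosomes. If the excess is on an inactive X, also recount using only interchromosomal (trans) pairs, excluding those joining the two Xs and normalising to the unshifted autosomes. Cis pairs can inflate the inactive X in Hi-C, so a gap that vanishes in trans suggests a contact artifact, though Micro-C may behave differently.

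The deciding test is undigested genomic DNA from each batch, using allele-specific ddPCR or about 1x sequencing. Leftover fixed pellets will work, and are better than regrown cells, which may drift again. If the DNA reproduces the imbalance, go back to an earlier vial or subclone, and check the karyotype before expanding. If you have no retained material, X DNA FISH on about 200 nuclei from the June culture will reveal loss or gain.

If the DNA is balanced, titrate the new enzyme lot over a roughly fourfold range at fixed cell number and time, matching your March trace, typically around 80% mononucleosomes. Running both lots on one split pellet will separate a lot effect from the thaw.

Both datasets may still be useful. Normalise each homolog separately, include batch in comparisons, and hold off pooling the X data until you know the cause.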